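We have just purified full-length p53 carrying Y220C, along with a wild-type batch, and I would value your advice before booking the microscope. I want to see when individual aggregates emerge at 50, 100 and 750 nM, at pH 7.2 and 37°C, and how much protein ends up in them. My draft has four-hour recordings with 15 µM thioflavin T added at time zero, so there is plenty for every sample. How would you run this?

Use 1 µM thioflavin T for all six conditions. From about 10 µM, and possibly lower, dye present during the reaction suppresses aggregation of dilute p53. Your draft gives a 150-fold excess at 100 nM, and binding to growing species may explain such inhibition. You would underestimate aggregation with no established way to correct it afterwards. At 1 µM, dye has little effect on assembly and will still reveal particles in your 750 nM samples.

1. Prepare the dye by filtering it first and measuring its absorbance second, so that dilutions reflect what passed through.

2. Confirm the choice with your proteins, since the safe upper limit is unknown. Using your lowest concentration that yields countable aggregates, set up 0, 0.5, 1, 5 and 10 µM dye in parallel. Bring them to one dye level at the endpoint so that all are stained alike. Select the minimum that allows live counting and leaves particle count, area and intensity indistinguishable from the undyed incubation.

3. Rescue weak images by averaging about 50 frames at 50 ms each before you consider more dye. Find particles by bandpass filtering, then total (I − B)/B over each one's pixels, I being intensity and B background.

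4. Assemble reactions directly in a glass-bottomed chamber, because p53 aggregates transfer badly. Keep the roughly 30 µL droplets off the walls, humidify, seal and track fixed fields.

5. Book a pilot of up to 72 hours. Expect clusters early at your top concentration, but variants may take around eight hours to separate at 100 nM, and 50 nM needs a day or more.

6. Quantify the soluble p53 left over. Its difference from your input is the aggregated amount, which you need before translating fluorescence into mass. Treat anything seen below the solubility limit as possible soluble oligomers, and do not pool it with mature aggregates when fitting.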